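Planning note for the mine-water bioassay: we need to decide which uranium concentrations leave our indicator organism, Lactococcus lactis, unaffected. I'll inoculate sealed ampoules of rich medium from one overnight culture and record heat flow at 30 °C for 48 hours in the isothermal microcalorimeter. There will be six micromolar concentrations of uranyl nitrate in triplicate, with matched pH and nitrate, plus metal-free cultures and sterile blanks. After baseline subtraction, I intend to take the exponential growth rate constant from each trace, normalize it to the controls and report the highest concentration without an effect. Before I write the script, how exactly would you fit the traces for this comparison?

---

What would I normally expect? Heat flow tracks biomass during balanced growth. Its logarithm then rises in a straight line, and a toxic metal lowers the slope. One fit per ampoule would do.

Could uranium harm these cultures and leave that slope unchanged? I think so. Rich medium binds uranyl through phosphate and organic ligands, so early exposure may be mild. But Lactococcus acidifies its medium as it grows, which can shift uranium speciation. It also uses up the trapped oxygen and the easiest nutrients. The trace may therefore contain successive growth phases with different sensitivities. A script that picks the steepest or straightest stretch could pick the least sensitive one.

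Is something simpler more worrying? Nitrate and starting pH are matched. Sterile blanks cover background heat. A shared inoculum limits differences in lag, and I can discard the thermal settling period. None of these controls covers an effect that appears late. I can't be sure one will, but I find it too plausible to assume a single rate.

How would I expose it? I would integrate the corrected heat flow P to get cumulative heat Q. During exponential growth, P against Q is a straight line whose slope is the rate constant. A free intercept absorbs the heat missed at the start. Delays largely drop out, and phase changes show up as bends.

So I would fit P against Q piecewise, from the end of settling to the main peak. Let the controls set the number of segments and their approximate Q ranges, then fit every ampoule alike. If the rise curves smoothly, use fixed early and late Q windows. Normalize each slope to its matching control slope, with ampoules as replicates. Report the highest concentration at and below which every phase's confidence interval stays within a preset margin, say ten percent. That threshold applies to this medium.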